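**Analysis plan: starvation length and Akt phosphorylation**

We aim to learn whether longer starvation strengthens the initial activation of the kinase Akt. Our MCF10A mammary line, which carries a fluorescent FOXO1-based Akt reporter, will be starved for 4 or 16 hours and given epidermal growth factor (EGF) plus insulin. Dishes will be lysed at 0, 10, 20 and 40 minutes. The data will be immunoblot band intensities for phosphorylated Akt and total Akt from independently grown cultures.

All four time points will enter the analysis. Early measurements are a problem when Akt activity is inferred from the FOXO1-based reporter's movement out of the nucleus. In starved MCF10A cells given EGF plus insulin, that movement is not specific for Akt until about an hour has passed. An imaging study would therefore omit at least that hour and score a later window validated with two Akt inhibitors.

Our cells carry the reporter, but its location contributes nothing to our measurements. The antibodies detect Akt itself. Whatever explains the reporter's early behavior, it does not change what a phosphorylated Akt band represents, so this design needs no added inhibitor series.

We will subtract background from bands recorded within the linear range and divide phosphorylated Akt by total Akt for each sample. Both starvation conditions from a replicate will run on the same gel. We will then plot the ratios against time and compare the two conditions across the full 40 minutes, treating each independent culture as one replicate.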